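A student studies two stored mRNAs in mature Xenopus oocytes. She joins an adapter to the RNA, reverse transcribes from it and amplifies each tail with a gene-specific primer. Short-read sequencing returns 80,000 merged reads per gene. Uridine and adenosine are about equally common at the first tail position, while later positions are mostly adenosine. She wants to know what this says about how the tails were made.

**1. Do 80,000 reads establish that uridine was added first?**

No. Depth reduces sampling error, but every read passed through the same preparation. Ligation-PCR amplicons can show far more junction uridine than other methods do. The cause is unknown and the evidence is narrow, so she can neither assume an artifact nor apply a correction.

**2. Which would help most: stricter filtering, Sanger clones or ribodepleted RNA-seq?**

She should choose RNA-seq of mature oocytes, because it bypasses adapter-anchored, gene-specific PCR. Filtering reuses the same reads, and clones share the ligation and amplification. For each gene, she should gather a few dozen reads spanning the genome-checked UTR boundary and calculate, at each position, tails with U divided by tails reaching that position. That suffices to tell half from a few percent.

**3. What may she conclude afterward?**

She may interpret whatever agrees, judging occurrence, frequency and position separately and reporting each method's counts. Confirmed junction enrichment justifies examining individual reads for U preceding A. Without confirmation, she reports an amplicon pattern that may be technical and proposes no mechanism.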